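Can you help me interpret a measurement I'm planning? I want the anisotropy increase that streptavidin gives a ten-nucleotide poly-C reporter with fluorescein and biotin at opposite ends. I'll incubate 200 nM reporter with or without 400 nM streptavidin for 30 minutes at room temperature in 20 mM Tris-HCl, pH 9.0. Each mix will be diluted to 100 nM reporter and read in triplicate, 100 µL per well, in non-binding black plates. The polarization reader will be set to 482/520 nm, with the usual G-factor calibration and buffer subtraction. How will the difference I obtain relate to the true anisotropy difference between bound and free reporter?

Let's start with brightness, since streptavidin might quench the fluorescein somewhat. Anisotropy is a ratio of intensities, so brightness cancels unless we approach background, saturate the detector or reabsorb emitted light. Both samples contain 100 nM reporter, which is bright at pH 9 and has an absorbance of only roughly 0.002 through the well. With buffer subtracted and the gain below saturation, even twofold quenching should barely matter.

Next we ask whether the bound sample is really bound. We have at least a twofold excess of biotin sites, or eightfold if the 400 nM refers to tetramers. With such tight, fast binding, 30 minutes is ample and dilution releases essentially nothing. Any reporter lacking biotin would shrink the difference roughly in proportion, probably by a few percent for a purified oligo.

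Could reporters sharing a tetramer depolarize each other by energy transfer? Taking the concentration as tetramers, we estimate that about a third have a neighbour. But efficient transfer needs the dyes within roughly 5 nm, and ours sit at the far ends of flexible, mutually repelling strands, so we expect only a small reduction.

The difference we measure should therefore be a good estimate of the true bound-minus-free difference in this buffer, with no concentration or brightness correction needed. It may be modest, because the dye still moves on its tether, but that is a real property of the bound reporter.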